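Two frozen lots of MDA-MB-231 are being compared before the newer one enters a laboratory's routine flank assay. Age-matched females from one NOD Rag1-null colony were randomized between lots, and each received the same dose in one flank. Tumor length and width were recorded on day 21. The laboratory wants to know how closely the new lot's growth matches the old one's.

Write log volume as baseline + lot + host + site + host-by-site interaction + error. When hosts differ, subtracting group means leaves the host term plus its interaction, so one site can hide an effect and both are needed. Here, every mouse shares one background and the assay's own site. Those three terms cancel, leaving the lot difference plus error. The ordinary comparison is therefore right. Calculate length × width²/2, take natural logs, and exponentiate the mean difference and its two-sample confidence limits to obtain the lot ratio for this assay.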